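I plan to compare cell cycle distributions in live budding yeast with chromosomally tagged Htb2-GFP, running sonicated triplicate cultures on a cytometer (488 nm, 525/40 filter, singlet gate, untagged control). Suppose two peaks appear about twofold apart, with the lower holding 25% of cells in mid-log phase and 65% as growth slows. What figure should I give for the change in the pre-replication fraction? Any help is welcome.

The measurement rests on histone content following DNA content. Budding yeast makes H2B mainly during S phase, packages it into chromatin and keeps little free, so a cell with a replicated genome should carry about twice as much Htb2-GFP as one that has not yet replicated.

The first question is whether the tag breaks that relationship. A chromosomal fusion retains the native promoter, is generally well tolerated, and works alongside untagged H2B from HTB1. A uniform change in abundance or brightness would move both peaks without changing their shares. To manufacture the observed difference, the tag would have to halve the signal in roughly 40% of all cells, specifically as growth slows, while leaving the others untouched. That is implausible, and two peaks remaining twofold apart are good evidence that the signal follows genome doubling.

The second question is timing. New GFP takes some time to become fluorescent, so cells in early S phase can remain in the lower peak. This matters most in fast growth and could inflate the mid-log value by roughly several percentage points, depending on the variant. However, a lag occupying most of the cycle would blur the peaks and compress their spacing, and 25% is a reasonable G1 share for mid-log yeast. The likely bias would make the reported rise somewhat conservative. Sonication and singlet gating already deal with most of the attached cells that could be counted in the upper peak.

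The figure to give is an increase of about 40 percentage points, from 25% to 65%, or about 2.6-fold, with the spread across the three cultures. It is best described as the pre-replication (G1/G0) fraction estimated from Htb2-GFP fluorescence, noting that the lower peak may include some early S phase cells.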